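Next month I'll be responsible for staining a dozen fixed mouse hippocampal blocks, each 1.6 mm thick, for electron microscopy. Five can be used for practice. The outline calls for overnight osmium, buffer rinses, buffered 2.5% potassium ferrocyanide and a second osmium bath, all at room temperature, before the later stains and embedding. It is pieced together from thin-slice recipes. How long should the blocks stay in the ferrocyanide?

I can't just borrow a thin-slice time. Ninety minutes can leave gradients in 2 mm brain, and my blocks are approaching that size. Nor should I automatically multiply by the squared depth ratio, which is a rule of thumb for the first osmium bath. Ferrocyanide removes more osmium the longer it acts, working in from the surface, and a very long soak can make tissue fall apart.

Losing metal needn't mean poor membranes, though. With osmium afterward, 17–22 hours can stain 2 mm blocks evenly, so I won't impose a 12-hour ceiling.

As our outline isn't validated, the five practice blocks will get 1.5, 6, 12, 18 and 24 hours respectively, with everything else identical through embedding. I'll then examine the periphery and middle of each in the electron microscope. A faint middle calls for confirming osmium penetration and trying longer. A washed-out or damaged periphery calls for checking the second osmium bath and trying shorter.

The other seven blocks will get a time that works in both places. If there isn't one, I'll move to a validated protocol, trimming them to fit.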